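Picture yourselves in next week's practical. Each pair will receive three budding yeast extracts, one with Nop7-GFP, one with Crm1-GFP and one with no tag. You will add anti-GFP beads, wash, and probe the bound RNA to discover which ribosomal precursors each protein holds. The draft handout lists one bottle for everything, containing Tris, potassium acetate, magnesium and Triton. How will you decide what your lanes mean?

An experienced eye goes straight to Crm1 sharing a bottle with Nop7. Nop7 does well in that buffer. Crm1 can give you a handsome Western band and no detectable pre-ribosomes at all. Would you then write that it binds none? We know it exports particles of both subunits, so look for its known cargo RNAs, 20S and 27S. If those are absent too, your lane cannot exclude any other precursor.

So you'll make a second bottle, and please leave nothing out. It takes 15 mM Na2HPO4 and 10 mM NaH2PO4 at pH 7.2, 150 mM NaCl, 2 mM EDTA, 50 mM NaF, 0.1 mM sodium orthovanadate, protease inhibitors and 0.2% NP-40 Alternative. In this solution, 35S, 27S and 20S come down with Crm1, and you needn't add Ran.

The first bottle may not fail in your hands, so halve each extract and use both. Check that the Crm1 bands are about equal, then read the RNA against the no-tag lanes. If only the second bottle delivers the known cargoes, base your Crm1 report on that one.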